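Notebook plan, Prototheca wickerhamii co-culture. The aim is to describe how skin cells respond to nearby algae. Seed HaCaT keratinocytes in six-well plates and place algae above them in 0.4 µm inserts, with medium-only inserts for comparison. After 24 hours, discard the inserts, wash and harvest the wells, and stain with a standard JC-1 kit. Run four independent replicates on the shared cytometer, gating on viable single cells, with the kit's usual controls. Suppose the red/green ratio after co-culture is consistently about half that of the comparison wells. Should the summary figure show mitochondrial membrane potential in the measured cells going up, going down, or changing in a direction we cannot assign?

JC-1 accumulates in polarised mitochondria and forms red aggregates, while the monomer is green, so a lower ratio normally means a lower potential. Before trusting that, I need to be sure whose fluorescence I am measuring. Prototheca could take up dye and contribute events of its own, but its cells are several micrometres across and will not pass 0.4 µm pores. They leave with the inserts, so the harvested cells should be keratinocytes. Chlorophyll is no concern either, since this alga lacks it.

Could the algae compete for dye or interfere optically? They are gone before staining, and washing removes the conditioned medium, so there is little opportunity for either. Different cell yields could alter the dye available per cell, but routine staining at comparable density handles that, and fewer cells after co-culture would tend to increase loading and raise the ratio.

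Dying cells and debris could pull the ratio down, but I am gating on viable singlets. Harvesting stresses both groups alike, and the kit's depolarised control will confirm the direction of the response and help set compensation. Changes in mitochondrial content or dye efflux can influence JC-1, so I would not translate a halved ratio into a halved voltage. Still, nothing here points to either as the explanation for a large shift repeated across four independent replicates.

The algae might act by consuming glucose or acidifying the medium as well as by secreting something. That bears on why the keratinocytes respond, but depolarisation from any of those causes is still a response to nearby algae, which is all I aim to describe.

I will show mitochondrial membrane potential going down in the viable HaCaT cells, plotted as a red/green ratio about half that of the comparison wells. I am confident in that direction.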